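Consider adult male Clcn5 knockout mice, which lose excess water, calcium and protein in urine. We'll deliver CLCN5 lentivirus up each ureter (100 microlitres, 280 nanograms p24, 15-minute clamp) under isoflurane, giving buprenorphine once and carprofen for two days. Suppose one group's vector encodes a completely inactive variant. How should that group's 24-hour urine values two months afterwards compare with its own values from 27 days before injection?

The urinary losses arise because proximal tubules lack working ClC-5. At roughly ten thousand particles per picogram of p24, 280 nanograms represents about three billion particles, perhaps millions to tens of millions of them infectious. That could transduce many tubular cells, but no amount of completely inactive protein restores endocytosis, and a knockout has no native ClC-5 for the variant to inhibit.

Delivery itself could alter kidney function. A volume of 100 microlitres greatly exceeds the renal pelvis's capacity and is roughly half the volume of a kidney, so backflow and some pressure injury are plausible, with anaesthesia and carprofen adding brief stress to perfusion. Reduced filtration could lower protein excretion and resemble rescue, while medullary damage could increase water loss. Either would require substantial lasting damage, however. Obstruction lasts 15 minutes, drug effects last days, and mild tubular injury and vector-induced inflammation generally settle within a few weeks, compared with about 60 days before sampling. A large residual effect is unlikely, and serum creatinine and terminal histology would help identify an occasional damaged animal.

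The two collections are also about three months apart. Growth, food intake and slow disease progression may shift daily excretion, perhaps by tens of percent. These mice are already adults with an established defect, though, and their low-molecular-weight protein loss is many times normal. Such drift would not approach correction.

The inactive-variant group should therefore remain close to its own pretreatment values, with urine volume, calcium and protein all still elevated and no systematic improvement beyond ordinary collection variability and modest age-related drift.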